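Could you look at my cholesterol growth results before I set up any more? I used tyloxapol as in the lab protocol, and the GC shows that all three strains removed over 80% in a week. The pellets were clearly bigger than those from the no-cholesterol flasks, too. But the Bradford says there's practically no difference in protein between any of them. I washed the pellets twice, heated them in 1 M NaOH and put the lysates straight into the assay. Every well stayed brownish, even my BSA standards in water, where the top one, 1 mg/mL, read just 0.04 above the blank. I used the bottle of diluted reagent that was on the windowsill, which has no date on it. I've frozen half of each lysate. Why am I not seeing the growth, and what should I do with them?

Your Bradford reagent has almost certainly gone off. A 1 mg/mL BSA standard should turn obviously blue and read several tenths above the blank, and since yours was in water, the NaOH cannot explain its failure. The bigger pellets and cholesterol removal both suggest that the strains grew, and the frozen lysates should still let you measure it.

Get fresh reagent, or dilute and filter some concentrate as the manufacturer directs, and test it with BSA alone before thawing anything. Use it at room temperature and read at 595 nm after five to ten minutes. If the top standard still stays brown, make new BSA. Keep the concentrate in the fridge and date any dilutions.

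Then thaw the lysates, warm and mix them to redissolve any precipitate, and spin out the debris. Bradford needs acidic conditions, so undiluted 1 M NaOH can skew it even with good reagent. Dilute a portion tenfold in water and prepare the standards and blank in 0.1 M NaOH to match. If that leaves too little protein, neutralize a portion with an equal volume of 1 M HCl instead, treating the standards likewise. Try one cholesterol lysate and one control first to find the right dilution, then run the rest in triplicate. About 10 µL of sample with 200 µL of reagent and standards from 0.05 to 0.5 mg/mL suits the usual diluted concentrate.

Two washes should have removed most of the tyloxapol. If you get cloudiness or dilutions that disagree, switch to BCA, which tolerates detergent better, again with matched standards.

There is no need to repeat the cultures yet. Convert the results to protein per mL of original culture and compare each strain with its no-cholesterol control, which should contain the same tyloxapol. Higher protein, together with good cholesterol recovery from an uninoculated flask, would confirm growth on cholesterol.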